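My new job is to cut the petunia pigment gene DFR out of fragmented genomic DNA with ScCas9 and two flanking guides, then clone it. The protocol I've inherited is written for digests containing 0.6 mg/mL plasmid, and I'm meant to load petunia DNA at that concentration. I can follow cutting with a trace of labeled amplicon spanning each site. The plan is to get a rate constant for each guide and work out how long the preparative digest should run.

Ordinarily I'd digest for five half-lives, but that only brings a reaction near its plateau, however low that is. Wild-type S. pyogenes Cas9 can stall at around one target in five in this much sheared salmon sperm DNA, though its fast phase runs about as quickly as in plasmid. SpG and SpRY make no visible product there. My own hunch is that diverse fragments with plenty of ends give the enzyme more places to stick. ScCas9 in petunia DNA might escape this, but I need two cuts per molecule, so a low ceiling would be costly.

I'll test each guide on its tracer alone, with plasmid and with petunia DNA at matched mass, recording the absolute fraction cut at 1, 10 and 120 minutes. If the backgrounds differ or nothing cuts, dilution seems a better first bet than an overnight digest. Each DNA would get its own series of 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with plateau and rate logged together. I'll scale up only at a loading where both sites are cut well.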